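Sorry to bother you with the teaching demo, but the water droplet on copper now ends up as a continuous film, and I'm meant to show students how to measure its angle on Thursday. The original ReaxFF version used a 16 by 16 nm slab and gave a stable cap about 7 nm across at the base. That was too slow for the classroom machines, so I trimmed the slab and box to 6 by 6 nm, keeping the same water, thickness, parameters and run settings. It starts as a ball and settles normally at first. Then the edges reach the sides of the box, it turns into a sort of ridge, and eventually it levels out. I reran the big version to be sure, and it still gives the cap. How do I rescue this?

Your droplet is joining up with its own periodic images. A cap 7 nm across can't fit in a 6 nm box, so it merges into a ridge and then a film. I'd keep the small slab and use less water.

1. Cut a fresh ball with about one eighth of the molecules. That halves the cap's dimensions, giving a base near 3.5 nm, and runs faster too.
2. Centre it just above the copper with no downward velocity, so it doesn't overshoot as it spreads.
3. Run it once before Thursday, checking that the base levels off and stays at least 2 nm from its image.
4. Fit a circle to the time-averaged density outline, leaving out the first two water layers. Expect a noisier and possibly different angle at this size.

If that leaves too few layers to fit, use a cylindrical droplet in a box about 16 by 3 nm, with the water continuous along the short direction. Around 60% of the original water should give a similar cross-section. Keeping all the water in a spherical cap needs a box about 10 to 11 nm wide.

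You also already have a safe fallback in the big rerun. Students can watch the small system start live, then measure the angle from that saved trajectory.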